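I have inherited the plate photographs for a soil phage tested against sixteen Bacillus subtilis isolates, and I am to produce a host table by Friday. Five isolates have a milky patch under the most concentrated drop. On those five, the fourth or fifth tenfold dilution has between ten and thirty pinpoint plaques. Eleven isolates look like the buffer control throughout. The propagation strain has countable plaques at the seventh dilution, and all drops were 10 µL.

Do the milky patches need more work? They would if no dilution had produced plaques, since agar alone could not then separate surface damage from replication that fails to spread. Here all five isolates have pinpoint plaques, so the phage has completed repeated infection cycles on them, and a broth amplification test is unnecessary. I will enter five hosts and calculate efficiency of plating as the titre on each isolate divided by the titre on the propagation strain. Low efficiency does not remove them from the list. The remaining eleven go down as showing no effect.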